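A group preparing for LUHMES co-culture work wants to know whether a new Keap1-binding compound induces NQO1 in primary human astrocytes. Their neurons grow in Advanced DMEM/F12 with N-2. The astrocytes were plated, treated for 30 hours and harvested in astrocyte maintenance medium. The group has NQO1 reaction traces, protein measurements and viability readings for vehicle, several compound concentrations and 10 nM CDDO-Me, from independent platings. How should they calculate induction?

An NQO1 reading arises from the enzyme that cells hold at baseline plus whatever treatment adds, scaled by the amount of lysate assayed. Write the background-corrected rate as R = P × (A + D), where P is protein loaded, A is basal specific activity and D is the added activity. Dividing by protein gives A for vehicle and A + D for treated wells. Fold induction is therefore F = treated / vehicle = 1 + D/A.

This ratio can mislead when culture conditions have already used up the response. If a medium multiplies the baseline by B and the ceiling is fixed, the available induction falls to roughly maintenance F divided by B. Moving astrocytes into neuronal medium based on Advanced DMEM/F12 can do this, leaving active compounds at about 1-fold.

These astrocytes, however, stayed in maintenance medium from plating to harvest. They never met the neurons' medium, so B is 1 by definition, and the ordinary vehicle comparison is right.

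1. Take each slope from the linear part of its trace, and confirm that the highest rates lie within the assay's range.
2. Subtract the assay background and divide by protein loaded.
3. Average technical wells within each plating.
4. Divide each treated mean by the vehicle mean from that plating.
5. Confirm that CDDO-Me induced NQO1, and flag concentrations that reduced viability.
6. Average log F across independent platings, calculate a confidence interval, and convert back to fold values for plotting against concentration.

A concentration-dependent rise in healthy cells shows that the compound induces NQO1. A flat curve with narrow intervals, alongside a working reference, means that it has little effect at these concentrations and this exposure time. No comparison of media is needed to answer the group's question.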